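A histologist would naturally assume that warmth improves a slow stain by speeding diffusion. Yet unfixed, thawed human brain digests itself in warm Golgi-Cox solution, probably before the metal salts get in, and far fewer neurons appear. Staining in ice water preserves many more.

I also read that mouse blood can lose most of its plasma arginine in two hours on ice, probably because an enzyme keeps turning it into ornithine. The remedy is to spin it at once and freeze the plasma. In both cases, the specimen stays chemically busy until something stops it.

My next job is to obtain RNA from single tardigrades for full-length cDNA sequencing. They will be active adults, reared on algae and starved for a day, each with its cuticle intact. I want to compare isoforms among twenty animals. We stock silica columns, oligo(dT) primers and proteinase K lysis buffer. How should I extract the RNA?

The cuticle will delay any reagent, and a slow entry gives the contents time to break themselves down. It corresponds to the thickness of the brain slab, while RNA corresponds to the arginine. I could end up reading truncated molecules as short isoforms. The blood warns me against trusting cold alone, so I want speed.

In C. elegans, warm detergent and proteinase K lysis degrades RNA while sparing yield, probably through nuclease activity. Bead-milling whole worms recovers as much and keeps it essentially intact. Tardigrades may differ, so I'll compare both methods on triplicate pools. I'll start with 350 µL of RLT, 1% beta-mercaptoethanol and a 5 mm steel bead, milling undigested animals twice for 2 minutes at 20–30 Hz. If carcasses remain, I'll try smaller beads. I'll require adequate yield and sharp ribosomal peaks before moving to individuals.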